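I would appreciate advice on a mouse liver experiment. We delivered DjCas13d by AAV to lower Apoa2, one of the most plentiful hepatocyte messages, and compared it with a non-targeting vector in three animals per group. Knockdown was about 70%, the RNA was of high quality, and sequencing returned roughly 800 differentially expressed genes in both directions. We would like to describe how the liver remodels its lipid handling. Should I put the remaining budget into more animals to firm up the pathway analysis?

Spend it on repeating the comparison with hfCas13d. A message as plentiful as Apoa2 can activate enough DjCas13d to cut many unrelated RNAs, so much of your list may be artifact, even with high-quality RNA. The control vector leaves the enzyme dormant, and more mice would only detect the same distortion more confidently.

1. Check your existing counts for lower Cas13d transcript levels in targeted livers, which would be a warning.
2. Test both enzymes in cultured hepatocytes expressing an untargeted fluorescent reporter. After 24 to 48 hours, calculate targeting signal divided by non-targeting signal for each. A repeatable value below one points to collateral cutting, though a normal value is not proof of specificity.
3. Sequence livers given hfCas13d with each guide, accepting slightly weaker knockdown.
4. At similar depletion, distrust genes that respond only to DjCas13d.
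5. Verify central findings with siRNA, since extremely abundant targets can provoke hfCas13d too.

The advantage of hfCas13d comes from transfected cell lines, and not every lab sees it. Treat this repeat as your check that it carries over to AAV and tissue.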